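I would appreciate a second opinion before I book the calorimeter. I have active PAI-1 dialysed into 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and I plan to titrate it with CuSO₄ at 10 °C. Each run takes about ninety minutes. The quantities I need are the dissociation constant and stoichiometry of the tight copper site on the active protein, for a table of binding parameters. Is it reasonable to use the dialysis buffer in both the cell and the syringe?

Yes, use the dialysis buffer for both. That much ammonium sulfate causes trouble when the aim is to inactivate PAI-1 with copper, because it suppresses the loss of activity. Such experiments need the salt lowered to about 100 mM for the warm incubation. You are measuring binding to the active protein, however, and the tight site still binds copper with nanomolar affinity in cold, high-salt buffer. Those conditions also limit latency during your long run, which is what you want.

Make up the titrant in the final dialysate and match its pH to the protein solution, since copper can acidify it and a mismatch produces heat. Run a copper-into-buffer blank, subtract the dilution heats, and fit the isotherm as usual. Account for copper binding by buffer components, or label the constant as apparent. Check that the transition contains enough points to define the affinity.

Report the dissociation constant and stoichiometry with the buffer and temperature. They describe binding at that site and should not be presented as a measure of susceptibility to inactivation.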